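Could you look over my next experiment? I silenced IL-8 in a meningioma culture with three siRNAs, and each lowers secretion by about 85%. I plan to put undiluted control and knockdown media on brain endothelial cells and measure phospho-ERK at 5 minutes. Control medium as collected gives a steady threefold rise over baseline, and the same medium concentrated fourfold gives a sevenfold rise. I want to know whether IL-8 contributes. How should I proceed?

Go ahead with undiluted medium. Dilution is needed when medium is potent enough to hold the response at its ceiling even after knockdown. Your concentrated medium gives a much larger signal, so the medium as collected is already submaximal, and weakening it would only cost you signal. Compare control and all three knockdown media from matched cultures in independent replicates, with a serum-free baseline. If phospho-ERK drops, check that recombinant IL-8, added back to the control concentration, restores it. Expect any loss to be partial, because other factors also activate ERK.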